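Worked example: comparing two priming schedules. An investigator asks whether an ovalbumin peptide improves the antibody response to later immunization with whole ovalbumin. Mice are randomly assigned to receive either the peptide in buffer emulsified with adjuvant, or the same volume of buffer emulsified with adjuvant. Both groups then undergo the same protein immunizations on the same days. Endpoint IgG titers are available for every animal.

Each titer reflects the protein immunization, the priming injection and variation between animals. When comparison mice receive an unrelated peptide, that peptide can depress their later response and mimic a benefit in the test group, so an adjuvant-only group is needed. Here the comparison mice already are that group, and the ordinary analysis is correct.

Take log10 titers, subtract the comparison mean from the peptide mean, and calculate a two-sample t interval. Report 10^difference as the fold change, transforming the limits likewise. An interval wholly above one supports enhancement.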